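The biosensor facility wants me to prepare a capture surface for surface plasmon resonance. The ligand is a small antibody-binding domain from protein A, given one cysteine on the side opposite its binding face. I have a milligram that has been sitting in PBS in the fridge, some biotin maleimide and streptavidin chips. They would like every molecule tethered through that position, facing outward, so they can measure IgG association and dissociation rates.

A good sensorgram won't prove orientation, since protein biotinylated on lysines can also stick and bind IgG. That's what a long reaction risks if my cysteine is tied up in a disulfide dimer, which can survive TCEP. So I'll try 10 mM DTT for 30 minutes and confirm on a nonreducing gel that the dimer is gone. After thorough desalting, I'll immediately add fivefold reagent for two hours at room temperature, pH 7.4, then remove the excess. Before loading a chip, I'll map tryptic peptides by tandem MS to confirm cysteine-only attachment.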